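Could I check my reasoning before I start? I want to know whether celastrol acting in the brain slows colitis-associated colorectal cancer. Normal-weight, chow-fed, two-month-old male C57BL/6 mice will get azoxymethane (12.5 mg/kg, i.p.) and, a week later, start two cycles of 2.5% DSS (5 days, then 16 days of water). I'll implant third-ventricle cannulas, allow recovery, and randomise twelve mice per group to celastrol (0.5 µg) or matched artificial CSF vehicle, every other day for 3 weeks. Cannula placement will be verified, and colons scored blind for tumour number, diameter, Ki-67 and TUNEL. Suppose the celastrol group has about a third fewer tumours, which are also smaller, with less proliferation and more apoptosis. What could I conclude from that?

If this experiment misled despite good cannula placement and blind scoring, the fault would lie between the injection and the colon, where neither check can see. Two routes deserve attention.

One is nutrition. Celastrol can suppress feeding through the hypothalamus, and sustained energy restriction slows tumour growth. However, this action largely reflects leptin sensitisation and is prominent in obese animals with high leptin. Young, lean, chow-fed mice have little leptin and respond weakly. Removing a third of the tumours would probably require a sustained, visible deficit in intake or weight, which is unlikely here. The weights already needed for DSS monitoring, together with food intake, would reveal it. Pair-feeding would be warranted only if the groups diverged.

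The other is escape into the circulation, since ventricular fluid eventually drains to blood. The whole dose in a 25 g mouse is about 0.02 mg/kg, roughly fifty to a hundred times below the systemic doses typically used against tumours. Even complete escape would therefore be unlikely to produce this effect by acting directly on the colon. A group given the same dose peripherally would test that formally.

Neither route is likely to overturn the reasoning. Provided the difference exceeds the variation between mice, the result would support the conclusion that centrally delivered celastrol reduces colitis-associated tumour burden in these males, most plausibly by acting in the brain. The Ki-67 and TUNEL changes would fit slower growth and increased cell death. The result would not identify the responsible brain region or the autonomic or endocrine pathway, and if dosing overlaps DSS exposure, the benefit could arise partly through milder colitis.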